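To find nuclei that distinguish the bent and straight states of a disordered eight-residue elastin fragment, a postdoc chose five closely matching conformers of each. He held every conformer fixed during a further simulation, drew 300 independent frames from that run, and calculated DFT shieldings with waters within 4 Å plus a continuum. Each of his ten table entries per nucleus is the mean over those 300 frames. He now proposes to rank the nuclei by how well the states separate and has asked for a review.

His plan is sound, and the waters should stay. Explicit solvent causes trouble when each of a handful of conformers carries a single frozen water arrangement. Accidental solvent positions then inflate the variation within states and conceal the differences between them, making continuum alone the better choice.

Here, every entry already averages 300 independent arrangements around one conformer. That cuts the random solvent contribution by √300, or about seventeenfold. Deleting the waters would gain little precision and would sacrifice the hydrogen bonding that improves absolute amide proton shifts. He can proceed as intended.

1. Convert each averaged shielding with δ = σ(reference) − σ + δ(reference), calculating the reference at the same level of theory.
2. For each nucleus, take the mean and standard deviation s of the five entries in each state. Use the conformer averages, because pooling the raw frames would bring the solvent fluctuations back.
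3. Rank by S = |mean_bent − mean_straight| / √[(s_bent² + s_straight²)/2]. Accept values above 3.29, which corresponds to less than 10% overlap for Gaussians of the same width.
4. Include the whole molecule, since a nucleus's type says little about its sensitivity. A short list of successes is normal. For the failures, look at whether the gap is small or the spread is large.
5. Run an empirical predictor such as UCBShift-X on the ten conformers as an inexpensive second opinion, and give priority to nuclei that both approaches identify.
6. Consult measured shifts only for systematic offsets, because the real sample contains many conformations.

Reports on solvent treatment do not all agree, so he should verify the averaging with the data he has. He can split each run in half and confirm that the two means differ by much less than the gaps he intends to report. The ranking can then stand as a prediction for these two states.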